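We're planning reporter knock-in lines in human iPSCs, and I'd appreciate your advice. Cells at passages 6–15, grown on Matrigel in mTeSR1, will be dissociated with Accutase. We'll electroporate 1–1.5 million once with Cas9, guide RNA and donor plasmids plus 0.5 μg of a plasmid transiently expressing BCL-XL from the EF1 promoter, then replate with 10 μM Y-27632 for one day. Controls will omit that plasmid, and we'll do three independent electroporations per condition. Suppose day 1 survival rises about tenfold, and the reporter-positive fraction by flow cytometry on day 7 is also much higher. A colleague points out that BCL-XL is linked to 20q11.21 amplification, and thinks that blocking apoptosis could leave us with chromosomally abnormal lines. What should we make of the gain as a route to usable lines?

BCL-XL blocks mitochondrial apoptosis, and an unintegrated plasmid supplies it for only a few days before dividing iPSCs dilute it out. The 20q11.21 amplification works differently, giving a heritable advantage that accumulates over many passages. Your colleague's concern would require persistent expression or preferential rescue of abnormal cells, but integration is uncommon, and a tenfold rescue mostly saves ordinary cells that electroporation would have killed. Protecting the wider population should, if anything, reduce the advantage of existing 20q variants.

I would treat the gain as a real improvement and use it. Pick reporter-positive clones and apply the usual checks for any edited line: junction sequencing, absence of integrated plasmid, and karyotype with 20q11.21 copy number.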